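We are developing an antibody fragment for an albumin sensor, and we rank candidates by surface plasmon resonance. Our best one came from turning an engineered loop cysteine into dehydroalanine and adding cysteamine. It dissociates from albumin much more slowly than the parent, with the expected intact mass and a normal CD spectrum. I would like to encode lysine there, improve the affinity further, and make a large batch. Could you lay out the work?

Plan on the slow dissociation belonging to the chemically made fragment until lysine proves itself. Dehydroalanine has no alpha-carbon stereocenter, and adding a thiol produces a D/L mixture. Encoded lysine is purely L. The D form could be your better binder, or the reactions could have nudged the loop. Neither idea is proven, and your mass and CD data rule out neither. The evidence for failed transfer is narrow, so test it at your site.

1. Make the decisive comparison first. Run the parent, the adduct, the lysine mutant and the lysine mutant carried through both reactions over one albumin surface, using the same concentration series. The treated mutant shows whether processing alone improves binding.
2. Put cysteamine at neighboring positions to see whether any added positive charge helps. Also treat the parent and confirm that its mass stays unchanged, which checks for reaction at native disulfides.
3. Compare association, dissociation and concentration dependence. Move to lysine only if it reproduces the adduct in all three. It may not even retain the parent's affinity.
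4. Until then, organize production around the cysteine precursor. Reduce and desalt it, then incubate 75–100 μM protein with 500 equivalents of 2,5-dibromohexanediamide for five hours at pH 8 and 37°C. Add 500–1,000 equivalents of cysteamine to the dehydroalanine protein, allowing about an hour for an accessible site. These are small-scale conditions, so set the actual times by LC-MS.
5. Measure binding again for every larger batch. Epimers weigh the same, so a correct mass cannot tell you that their ratio has held.
6. Seek further affinity among close relatives of cysteamine, such as its dimethylated analogue, and check melting temperatures as you go.

If you want to explore the cause, alkylate the precursor with 2-bromoethylamine. This gives the same side chain in the L configuration only, though it is a suggested control rather than a validated one.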